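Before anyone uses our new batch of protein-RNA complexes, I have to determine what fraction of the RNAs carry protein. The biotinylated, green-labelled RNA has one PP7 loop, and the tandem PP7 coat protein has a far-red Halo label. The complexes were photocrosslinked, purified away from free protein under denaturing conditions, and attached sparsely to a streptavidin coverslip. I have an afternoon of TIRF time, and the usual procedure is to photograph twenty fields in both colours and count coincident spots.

Is one image pair per field enough? It would not be for counting reporters able to recruit this protein in living cells. There the coat protein stays on a loop for just seconds before leaving and being replaced, so a functional RNA is often empty when photographed. I would then need minutes of observation to score recruitment, and sub-second frames to measure dwell.

These complexes, though, were crosslinked and then purified under denaturing conditions. Any protein remaining on an RNA is covalently attached, and there is no free pool to replace it. An RNA that carries protein now will still carry it in five minutes, so watching for visits would only bleach the dye.

I will follow the usual procedure. I will register the channels with beads, focus away from the fields to be counted, and divide coincident spots by total RNA spots. Shifting one channel will give me the chance overlap to subtract, and I will correct for Halo labelling efficiency. If a protein spot vanishes while its RNA remains, bleaching or blinking is the sensible reading.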